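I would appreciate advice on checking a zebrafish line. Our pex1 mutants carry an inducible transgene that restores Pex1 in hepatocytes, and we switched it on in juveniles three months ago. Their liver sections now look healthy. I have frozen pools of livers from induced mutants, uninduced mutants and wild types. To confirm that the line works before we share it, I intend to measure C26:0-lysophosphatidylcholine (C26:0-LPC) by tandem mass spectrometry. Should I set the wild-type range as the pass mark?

No, because a working line could fail that test. C26:0-LPC can remain at mutant levels for months inside a corrected liver. It is a minor pool governed by phospholipid turnover, and other tissues may supply it.

Split each homogenate. Hydrolyze one portion for total C26:0, and measure intact LPC in the other. Provided the controls separate, judge the line on histology and total C26:0 rescue, (uninduced − induced) / (uninduced − wild type). Tentatively expect nearly one for the total and nearly zero for LPC. Evidence comes from one mouse model, so your split samples will test it in fish.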